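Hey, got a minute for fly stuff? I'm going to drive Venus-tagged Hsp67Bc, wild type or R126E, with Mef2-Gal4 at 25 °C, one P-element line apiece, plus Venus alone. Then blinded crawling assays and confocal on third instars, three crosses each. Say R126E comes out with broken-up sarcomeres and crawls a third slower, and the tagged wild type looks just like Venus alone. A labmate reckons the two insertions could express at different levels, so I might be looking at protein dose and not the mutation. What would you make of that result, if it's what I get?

Let's list what differs between our two Hsp67Bc lines. Driver, temperature and tag are shared, so those largely cancel. Insertion site doesn't, and three crosses just resample the same insertion. Your labmate is right that P-element lines can differ, roughly twofold and sometimes more.

How much would that need to explain? For dose alone to do it, wild-type protein would have to go from harmless under a strong muscle driver to breaking sarcomeres within that gap. That's possible, but muscle generally tolerates extra small heat shock protein well. Meanwhile, R126E reverses the charge at a conserved α-crystallin domain arginine, whose mutation in αB-crystallin causes myofibrillar myopathy. Dose more plausibly tunes severity than creates the phenotype.

Could the insertion itself damage a muscle gene? Our larvae carry one copy, so we'd need a dominant effect, which is unlikely.

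So I'd read that result as most likely R126E disrupting muscle when overexpressed. To answer your labmate, we can run an anti-GFP blot on total body-wall lysate, including insoluble material, since aggregates make confocal brightness misleading. If wild type is at least as abundant, simple overdose is out. If the mutant is clearly higher, we need a stronger wild-type line or matched attP insertions before crediting the substitution.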